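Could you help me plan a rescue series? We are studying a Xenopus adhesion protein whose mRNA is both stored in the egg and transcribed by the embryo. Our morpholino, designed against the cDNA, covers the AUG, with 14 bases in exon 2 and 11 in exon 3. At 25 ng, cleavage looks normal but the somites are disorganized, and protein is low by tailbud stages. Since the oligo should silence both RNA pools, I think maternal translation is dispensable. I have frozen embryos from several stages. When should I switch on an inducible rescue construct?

Before choosing a time, find out whether you silenced the maternal pool. Your target crosses an exon–exon junction, and roughly 12 consecutive matches to pre-mRNA can cause intron retention. If your oligo acts mainly that way, already spliced maternal RNA could keep making protein, which would also explain normal cleavage. Evidence for this route is slight, so we need a direct test.

1. Verify the 14/11 split against the genome, using genomic PCR if needed, and obtain the length of intron 2.
2. Run RT-PCR on 25 ng embryos and control-injected siblings from before genome activation through somite formation. Use primers in exons 2 and 3. A retained product equals the normal length plus intron 2, and partial inhibition should give both bands. Add an intronic primer if the intron is long.
3. Accept retention only if the band survives DNase, is absent without reverse transcriptase and is enriched over the siblings. Otherwise it could be DNA or ordinary pre-mRNA. Sequence it and look for premature stops.
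4. Measure correctly spliced RNA against a reference transcript at each stage. Nonsense-mediated decay can leave little retained RNA despite substantial knockdown.
5. Reproduce the somite defect with a non-overlapping morpholino and inspect splicing of close paralogues. A replacement wholly inside exon 2 could cause that internal exon to be skipped, whether it binds the 5′ UTR or the AUG. Look for a shortened product between exons 1 and 3.

If normal RNA falls as zygotic transcripts take over, induce rescue ahead of that decline and leave the maternal question open. If splicing is unchanged, time induction to precede protein loss, and measure early depletion before calling maternal translation dispensable. Successful rescue will not identify the mechanism, because an oligo-resistant cDNA bypasses either block.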